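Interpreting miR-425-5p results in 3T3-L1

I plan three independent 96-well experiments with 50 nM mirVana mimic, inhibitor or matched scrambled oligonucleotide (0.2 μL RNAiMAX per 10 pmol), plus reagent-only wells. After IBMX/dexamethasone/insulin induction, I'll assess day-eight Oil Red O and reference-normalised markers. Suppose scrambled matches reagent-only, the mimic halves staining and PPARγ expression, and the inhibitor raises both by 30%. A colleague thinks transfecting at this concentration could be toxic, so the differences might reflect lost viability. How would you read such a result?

Consider what a preadipocyte in one of your wells goes through. Assuming 100 μL of medium, it meets 5 pmol of oligonucleotide and just 0.1 μL of RNAiMAX, a light lipid dose. It takes up complexes over several hours, and any acute stress comes in the next day or two. On induction it divides once or twice, switches on PPARγ and spends the remaining days storing lipid. The oligonucleotide wanes, but is present when that commitment is made, so day eight records its earlier influence.

Your colleague's concern is fair in principle, because a damaged, sparse monolayer differentiates poorly. However, a cell given scrambled oligonucleotide experiences the same lipid, concentration and handling, and it differentiates as well as one given reagent alone. The oligonucleotide load therefore does no evident harm, and any reagent effect is shared across the groups. Simple cell loss would also lower total staining without halving reference-normalised PPARγ.

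The cell could instead be harmed by the mimic's particular sequence, which scrambled cannot reveal. That injury would need to be substantial enough to halve differentiation, and it would still leave the inhibitor unexplained. A cell whose own miR-425-5p is blocked makes more lipid and more PPARγ, which is hard to attribute to poisoning. You would need two separate artefacts that happen to point in opposite directions. The inhibitor's smaller effect is unsurprising, since it can only relieve the repression already present.

I would read your result as good evidence that miR-425-5p restrains 3T3-L1 adipogenesis, with lost viability an unlikely explanation. Nuclear counts in parallel wells at induction and day eight would answer your colleague cheaply and show whether altered clonal expansion contributes. The result would not establish PPARγ as a direct target, since its expression follows differentiation, but the design can go ahead as planned.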